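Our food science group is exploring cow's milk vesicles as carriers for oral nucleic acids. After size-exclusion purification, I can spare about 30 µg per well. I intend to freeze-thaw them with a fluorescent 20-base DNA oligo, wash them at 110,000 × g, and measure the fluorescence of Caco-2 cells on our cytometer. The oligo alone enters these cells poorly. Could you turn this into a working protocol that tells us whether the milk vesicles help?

The most important change is to drop the wash at 110,000 × g. A prep this small may come back with hardly any oligo signal, most likely because the vesicles are poorly recovered, although leakage may contribute. You could then reject a carrier that works. Since your oligo enters poorly by itself, it can stay in the sample while you measure its background.

1. Bring 30 µg of vesicles and 1 nmol of oligo to 20 µL in Opti-MEM. The small volume keeps the oligo at 50 µM, which favours loading.
2. Snap-freeze in liquid nitrogen, keep at −80 °C for 10 minutes, thaw at 25 °C, and shake for 10 minutes at 700 rpm. Do this three times in all.
3. Pipette all 20 µL onto about 100,000 cells, for a final 250 µL of medium with vesicle-depleted serum.
4. Set up matching wells with 1 nmol of oligo and the same Opti-MEM, but no vesicles. Both treatments are then 4 µM. Do not lower this control to the amount you think was loaded, because most of the input probably remains outside the vesicles. Add untreated wells and a lipofection control.
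5. After 4 hours, wash and detach the cells and run them on the cytometer.
6. Subtract the oligo-only fluorescence from the milk-vesicle fluorescence, and give the percentage of positive cells as well. If the gain is slight, try a range of vesicle doses.

Confirm loading on a separate aliquot using 4 µm aldehyde/sulfate latex beads, which need only low-speed washes. Beads given oligo alone should stay dark.

The warning about pelleting rests on little evidence, and milk vesicles may behave differently. Before introducing any purification, compare bead fluorescence on either side of it, with a vesicle marker stain to help distinguish lost particles from lost cargo. Finally, describe a positive result as vesicle-dependent uptake, since it shows neither encapsulation nor arrival in the cytosol.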